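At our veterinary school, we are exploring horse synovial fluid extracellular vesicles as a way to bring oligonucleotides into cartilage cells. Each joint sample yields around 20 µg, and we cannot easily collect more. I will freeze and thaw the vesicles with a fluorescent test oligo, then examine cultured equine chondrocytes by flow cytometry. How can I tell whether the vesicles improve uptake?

Prepare two tubes, each with 1 nmol of oligo in 20 µL of DMEM, and include vesicles in only one. Freeze-thaw both, then empty each into its own well, bringing both to 250 µL. Wash the chondrocytes four hours later. Fluorescence above the oligo-only well estimates the vesicles' contribution. Resist ultracentrifuging after loading, since one pelleting of so scarce a sample can discard practically all its signal and mimic failed delivery. That caution has a slim evidence base, but adopt a cleanup only if bead-captured vesicles show that their fluorescence survives it.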